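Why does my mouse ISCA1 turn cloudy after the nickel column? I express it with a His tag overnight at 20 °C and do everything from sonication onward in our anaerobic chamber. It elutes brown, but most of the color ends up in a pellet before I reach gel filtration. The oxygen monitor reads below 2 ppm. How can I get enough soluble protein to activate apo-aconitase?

Try the next preparation in air, in the cold. Excluding oxygen does not guarantee a better outcome: His-tagged mouse ISCA1 can precipitate anaerobically, yet stay soluble on the bench with nearly one transferable [2Fe–2S] cluster per dimer. Its paralog ISCA2 does well in a chamber. The cause is unknown, buffers may matter, and other labs' results are mixed, so run half your pellet each way in the same buffers.

Overlay the UV-visible spectra before comparing amounts, looking for bands at 320 and 420 nm. Air can change cluster type or ligands while the protein stays brown.

- If the shapes differ, favor the chamber and try other buffers for solubility.
- If they agree, take the higher cluster yield, calculated as moles of soluble monomer × occupancy / 2. Occupancy is the smaller of iron and sulfide per monomer.
- If only the air half survives, confirm its cluster type against whole-cell Mössbauer spectra of induced and uninduced ⁵⁷Fe cultures.

Return to the chamber for activation, using DTT and at least four irons per apo-aconitase.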